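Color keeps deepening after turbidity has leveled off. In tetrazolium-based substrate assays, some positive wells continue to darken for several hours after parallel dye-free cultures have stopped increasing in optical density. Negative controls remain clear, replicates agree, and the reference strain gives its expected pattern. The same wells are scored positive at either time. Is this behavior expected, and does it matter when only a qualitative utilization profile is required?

Yes, this is expected, and it does not affect your qualitative profile. Tetrazolium reduction reports respiration, whereas turbidity reports biomass. Cells that have stopped dividing can continue oxidizing the remaining substrate, and because the colored formazan forms essentially irreversibly, it keeps accumulating after optical density levels off.

With clear negative controls, agreeing replicates, the expected reference pattern and identical calls at both times, there is nothing to fix or repeat. Choose whichever of the two reading times is more convenient, and use it with the same scoring threshold for every run. The later one may give better contrast if you score by eye.

In the write-up, state the incubation time and describe positives as substrate oxidation or utilization. Final color intensity should not be treated as growth yield, so use your dye-free cultures for any claim that a substrate supports growth.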